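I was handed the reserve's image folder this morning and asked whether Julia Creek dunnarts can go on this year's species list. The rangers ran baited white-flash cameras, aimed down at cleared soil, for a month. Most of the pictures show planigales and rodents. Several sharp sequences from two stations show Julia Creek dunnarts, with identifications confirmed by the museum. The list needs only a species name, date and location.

My first thought is whether the camera setup limits what I can say. It can collect plenty of other small mammals while picking up this dunnart only about a tenth as often as box traps do. That matters when someone reads an empty folder as absence, or a thin one as scarcity. For an empty folder, I would need the species' own nightly rate p with this setup at occupied sites, and then P = 1 − (1 − p)^n for n camera-nights. Other teams report mixed results, so I would also check that rate locally.

Here, though, the target is in the photographs and the museum has confirmed it. I am being asked only about presence, and a low detection rate cannot undo a verified record. There is no non-detection to interpret and no reason to request trapping.

I will copy the dates and coordinates from the deployment sheet, archive the sequences with the museum's confirmation, and add the species to the list as present.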